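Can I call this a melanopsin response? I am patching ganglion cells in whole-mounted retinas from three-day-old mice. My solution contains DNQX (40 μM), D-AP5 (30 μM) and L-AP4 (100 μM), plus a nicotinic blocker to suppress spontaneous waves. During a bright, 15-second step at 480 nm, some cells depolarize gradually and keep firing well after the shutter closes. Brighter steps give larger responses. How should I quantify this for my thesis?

Measure the sustained depolarization at each intensity, and go ahead and attribute it to melanopsin. Take the lower edge of the voltage trace during the final five seconds of light, subtract the dark baseline, and plot the result against photon flux. Report the decay time separately.

Your pups' age is what makes this straightforward. In mature retina, 40 μM DNQX can leave some cone transmission to OFF bipolar cells intact, probably through GluK1 kainate receptors. Ganglion cells may then hyperpolarize during light and burst afterward, even when population spike recordings look silent. Labs disagree about this, so if you move to adults, check membrane voltage before and after adding the GluK1 blocker ACET at 1 μM.

At three days, however, rods and cones do not yet drive ganglion cells through bipolar synapses. There is no working OFF pathway to leak, and you have no reason to repeat anything with ACET. Just write "melanopsin-driven" unless you have shown that the response is intrinsic, since young ganglion cells can share signals through gap junctions.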